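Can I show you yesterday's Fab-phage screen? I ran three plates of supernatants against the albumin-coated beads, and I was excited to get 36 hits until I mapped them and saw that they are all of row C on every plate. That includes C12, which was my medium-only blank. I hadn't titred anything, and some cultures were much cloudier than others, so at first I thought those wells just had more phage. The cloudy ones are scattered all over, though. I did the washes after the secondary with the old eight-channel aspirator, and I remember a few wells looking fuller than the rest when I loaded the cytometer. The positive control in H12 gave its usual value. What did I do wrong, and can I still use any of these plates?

Your aspirator's row C channel was almost certainly blocked or drawing poorly. An eight-channel head uses the same nozzle for a whole row, so one bad nozzle leaves secondary behind in those twelve wells on every plate. That fits the fuller wells, and the bright medium-only blank rules out phage yield as the explanation.

The other seven rows are probably usable, provided their backgrounds are low and even. H12 shows that the staining worked. Treat row C as untested, since a real binder could be hidden there.

1. Fill a spare plate with 200 µL of water per well and aspirate as usual. If row C stays fuller, clear that nozzle with its cleaning wire, flush it and retest, checking that it sits level with the others. If it drains evenly, check the multichannel you used to add reagents and wash buffer.

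2. If you kept the plates cold and dark, wash them three times with a working pipette and reread them. C12 should fall to background while H12 stays bright. Treat any remaining hits as provisional, because earlier washes may also have failed and weak binders can dissociate overnight.

3. For a firm answer, repeat the row C supernatants on fresh beads. They will fit on one plate, spread across different rows, with medium blanks, your positive and an irrelevant Fab-phage. If the supernatants are gone, regrow only those clones.

4. Reanalyse the other rows with row C excluded. If your cutoff used C12 or the whole-plate mean and standard deviation, it was inflated and you may have missed real hits. Use each plate's median as background, assuming most clones are negative, and retest anything about three times higher on both albumin and control beads.

There is no need to titre everything, so save that for confirming the shortlist. Flushing the aspirator with distilled water after each use should stop dried buffer from blocking it again.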